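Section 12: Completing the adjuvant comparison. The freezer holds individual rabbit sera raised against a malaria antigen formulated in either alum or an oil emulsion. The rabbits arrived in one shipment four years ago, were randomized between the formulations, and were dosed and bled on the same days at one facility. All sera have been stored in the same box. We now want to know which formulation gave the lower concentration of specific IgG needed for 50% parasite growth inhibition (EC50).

1. Confirm the immunization records. Potency per microgram may shift two- to threefold between cohorts, so groups immunized separately call for a fresh comparator. These rabbits were randomized and immunized together, so the stored sera suffice and no new animals are needed.
2. Quantify specific IgG in all samples together, then titrate purified IgG with both groups balanced across plates, so that assay variation favors neither.
3. Fit one EC50 per rabbit, because the animal is the experimental unit. Report the geometric mean ratio and its confidence interval as the formulation comparison.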